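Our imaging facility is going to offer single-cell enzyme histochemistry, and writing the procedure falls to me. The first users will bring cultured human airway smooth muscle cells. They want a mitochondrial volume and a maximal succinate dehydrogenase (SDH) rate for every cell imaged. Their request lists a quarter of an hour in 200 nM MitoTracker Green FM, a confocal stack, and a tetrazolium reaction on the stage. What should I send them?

The label is the thing I have to change. Their loading lowers maximal SDH activity in this cell type. The loss persists through extensive washing and with an artificial electron carrier present, and I have no established correction to offer. Staining separate dishes would give only averages. Matrix-targeted GFP preserves the pairing without measurably altering activity, so I'll build the procedure around it.

1. Three days ahead, users add CellLight Mitochondria-GFP to growth medium at the manufacturer's dose and incubate for 24 hours at 37 °C. They wash with PBS and withdraw serum for 48 hours. Only about three cells in five will be labelled, so they should plate with that in mind.
2. At the microscope, I pick evenly labelled cells and acquire 0.5 µm slices. After deconvolution and thresholding, mitochondrial volume divided by cell volume gives me volume density.
3. I apply 0.1 M phosphate buffer, pH 7.4, at 22 °C, containing 80 mM succinate, 1.5 mM nitroblue tetrazolium, 1 mM methoxyphenazine methosulphate, 0.75 mM azide and 5 mM EDTA. If users permeabilise with saponin (25 µg/mL, about a minute), I reduce succinate to 10 mM. A control gets no succinate.
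4. Every 15 seconds I capture calibrated optical density in transmitted light at 570 nm, masking the nucleus. I fit the straight part of the trace, roughly the opening eight minutes.
5. My spreadsheet calculates M/min as (ΔOD/min)/(26,478 M⁻¹ cm⁻¹ × path length), with the nominal path length locked to the optical slice thickness in centimetres. It then divides by volume density to give activity per mitochondrial volume.

I also need to stop people swapping labels midway. GFP and MitoTracker Red densities correlate closely, but GFP's are higher, so a swap could look like biology. I'll send the users these steps and ask them to start GFP labelling three days before every booking.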